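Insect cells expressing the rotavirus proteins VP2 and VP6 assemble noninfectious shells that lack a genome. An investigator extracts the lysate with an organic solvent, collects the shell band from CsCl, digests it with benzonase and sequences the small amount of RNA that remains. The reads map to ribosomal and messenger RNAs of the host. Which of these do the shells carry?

Each transcript's recovered amount is S + B, where S accompanies shells and B survives purification independently of them. In nearly empty shells, B can dominate, so abundance cannot establish packaging. Because B depends on density and handling, estimate it from the same gradient position using equally many identically processed, capsid-free cells. Dividing gives (S + B)/B, which exceeds one when shells contribute. Sequencing supplies only proportions, so select transcripts significantly enriched across replicates, initially eightfold in counts per million, then verify amounts by equal-volume RT-qPCR. These are candidates whose enclosure still needs testing.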